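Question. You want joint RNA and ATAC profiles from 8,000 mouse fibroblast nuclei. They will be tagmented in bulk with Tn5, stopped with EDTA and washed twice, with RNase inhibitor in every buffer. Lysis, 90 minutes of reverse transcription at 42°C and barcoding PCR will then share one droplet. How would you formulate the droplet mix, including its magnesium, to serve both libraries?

Model answer. RNA degradation is the obvious concern, but inhibitor is present throughout. Less obvious is the long incubation of material that may carry reagents from an earlier step.

Reactive components left together go on converting a sample, so the measurement includes products made during handling. In drug analysis, for example, a fragile plasma metabolite can vanish during lengthy extraction, probably by becoming another expected metabolite, while the profile still looks normal.

Here, Tn5 and free adapters probably survive the washes. Fresh magnesium would let Tn5 cut DNA released by lysis, and adapters could prime unwanted amplification. The added fragments would make good nuclei look poor.

Raising MgCl₂ from 2 to 4 mM improves RNA recovery but lowers the ATAC fraction of reads in peaks (FRiP). I would use 4 mM and, before encapsulation, add 1 µM unamplifiable decoy duplex to soak up Tn5 and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter, both final in the droplet. These restore FRiP to near its 2 mM level without costing RNA.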